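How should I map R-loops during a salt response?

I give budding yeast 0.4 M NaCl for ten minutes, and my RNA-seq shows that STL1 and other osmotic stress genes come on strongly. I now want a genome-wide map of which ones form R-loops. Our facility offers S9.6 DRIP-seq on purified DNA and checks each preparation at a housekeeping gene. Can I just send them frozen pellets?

Fix the cells with formaldehyde during the salt pulse, before pelleting, using a strain expressing FLAG-tagged RNase H1. Then shear the chromatin, immunoprecipitate with anti-FLAG and sequence. This is R-ChIP. Look for gene-body signal above untreated cells, intergenic regions and salt-treated empty-vector cells.

DRIP can miss hybrids at freshly activated genes even when the housekeeping check passes, probably because they fall apart during unfixed extraction. RNase H1 binding is indirect evidence, and the advantage is unproven for salt stress, so try both assays by qPCR at STL1 before sequencing.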